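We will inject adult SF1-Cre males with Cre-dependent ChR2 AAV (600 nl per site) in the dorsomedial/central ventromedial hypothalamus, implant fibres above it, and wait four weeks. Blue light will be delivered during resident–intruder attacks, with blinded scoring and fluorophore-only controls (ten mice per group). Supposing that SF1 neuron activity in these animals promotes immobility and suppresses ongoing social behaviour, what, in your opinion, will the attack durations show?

A Cre-dependent AAV carries ChR2 in an inverted orientation, so appreciable expression requires both infection and Cre activity in the same cell. In the adult hypothalamus, SF1 is concentrated in the dorsomedial and central ventromedial nucleus and is largely absent from the ventrolateral neurons that promote attack. SF1 is expressed more broadly during development, but a virus delivered to adults responds only to the Cre present from then on.

A 600 nl injection will probably spread beyond the intended subdivision, which raises the question of whether neighbouring social-behaviour neurons could account for the result. For that to happen, a substantial number would have to recombine the construct, express enough ChR2 to fire, and receive enough light. Spread alone does not achieve this, and Cre-independent leak is usually sparse and weak compared with expression in Cre-positive cells. Blue light also falls off steeply with distance from fibres aimed at the dorsomedial region. Moreover, recruiting the ventrolateral attack neurons would tend to sustain aggression, so it would be a poor explanation for attacks stopping. Stray expression is unlikely to change either the outcome or its attribution here.

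Given the stated role of SF1 neurons, I expect attacks to be markedly shorter in the ChR2 mice. Residents should break off soon after light onset, probably within a second or a few seconds, and often become immobile. Fluorophore-only mice, which share the surgery, viral exposure and illumination, should continue attacking for their usual bout lengths. With durations averaged per animal and scored blind, ten mice per group should be adequate for a pronounced effect of this kind.

The design is sound for this question, and shorter attacks would support the conclusion that activating SF1 neurons is sufficient to interrupt ongoing aggression.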